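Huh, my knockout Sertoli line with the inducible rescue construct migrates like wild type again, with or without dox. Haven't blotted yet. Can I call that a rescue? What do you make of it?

Not yet, though it may well turn out to be one. My best bet is that the construct leaks enough protein without dox to restore migration, since many proteins work at a fraction of their normal level. Basal promoter activity can do that, and tetracycline in the serum makes it worse.

The other main possibility is that the line changed independently of the transgene. Selection or cloning may have picked out faster cells, or the original defect may have been a quirk of the knockout clone. Less likely, wild type or incompletely edited cells have taken over, especially if the knockout began as a pool.

Do the blot first, with wild type, the original knockout and the rescue line, each with and without dox for 24 to 48 hours. Use an antibody against the protein itself so you can compare with endogenous levels, probe for the tag if there is one, and take a long exposure.

If you see transgene protein without dox, grow the cells in tet-free serum for about a week and repeat the assay. If it still leaks, screen clones for a tight off state or rederive at lower copy number. If you see what could be endogenous protein, genotype the locus with an intronic primer so the cDNA doesn't amplify. If the uninduced lane is blank, check by RT-qPCR before blaming clonal variation, because a functional amount can sit below the blot's detection limit.

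If the transgene band is strong and barely changes with dox, check how the line was immortalized before trying those fixes. Lines made with a Tet-Off system carry the activator tTA, which can drive a Tet-On promoter without dox, even in tet-free serum. In that case, treat the construct as constitutive or use an unrelated switch such as cumate.

The most useful control is the same knockout carrying an empty vector or an inactive mutant, selected alongside a fresh rescue pool and assayed with and without dox. If that control stays defective while the wild type construct restores migration, you can call it a rescue even with the leak, just not an inducible one. If this is a scratch assay, compare growth rates too, since faster proliferation can pass for restored migration.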